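Dear student,

A gel of wound fluid peptides can show just a few bands when the fluid has been filtered in urea alone. Add acid or surfactant beforehand and more appear, probably because fewer peptides stay bound to the membrane and the proteins it retains.

Crab physiologists have a related difficulty. One hormone is packed into fragile corners of a storage organ, and losing those corners in dissection makes the animal seem to have released it. Both preparations shed the very thing being sought. Now to your project.

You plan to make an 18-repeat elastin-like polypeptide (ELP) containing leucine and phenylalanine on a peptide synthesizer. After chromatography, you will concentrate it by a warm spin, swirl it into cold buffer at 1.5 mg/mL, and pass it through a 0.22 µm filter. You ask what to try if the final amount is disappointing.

Your last step selects by size, and such a step removes clumped target as readily as dirt. Aggregates on your membrane would be the counterpart of those bound peptides or missing corners. You might repeat a perfectly good synthesis.

Short, hydrophobic ELPs can resist redissolving well below their assembly temperature, even when longer ones cooperate. Leucine chains of about 20 repeats can do so, particularly above 0.4 mg/mL or thereabouts. Not all labs agree, and your composition differs, so test the suspicion by measuring total peptide before and after filtering a small portion. If it drops, keep the next warm step as brief as possible and chill the pellet immediately. Resuspend below 0.4 mg/mL, bath sonicate on ice for 30 minutes before any cold spin or filtration, and measure recovery again.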